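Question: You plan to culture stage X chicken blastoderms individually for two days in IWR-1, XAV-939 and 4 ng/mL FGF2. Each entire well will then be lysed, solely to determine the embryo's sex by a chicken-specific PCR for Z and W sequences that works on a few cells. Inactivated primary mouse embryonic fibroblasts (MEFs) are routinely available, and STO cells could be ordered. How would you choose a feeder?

Model answer: Choosing between living supports can matter, because apparently equivalent ones may leave cultured cells in different states. In this medium, for unknown reasons, chicken cells mostly differentiate on MEFs, whereas most embryos give stem-like colonies on STO. Short-term stem-like culture therefore calls for STO, both inhibitors and about 4 ng/mL FGF2.

That difference can affect an answer only if the measurement depends on cell state. Sex chromosomes are the same in differentiated and stem-like cells, and the mouse DNA will not amplify. Differentiation may well occur, but cannot change the call. Use the MEFs already available, lyse at two days, and score Z with W as female and Z alone as male.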